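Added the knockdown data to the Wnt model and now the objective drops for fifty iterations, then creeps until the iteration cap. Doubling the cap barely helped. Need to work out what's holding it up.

My best bet is a flat valley, with the knockdown adding parameters, such as efficiency or scale factors, that trade off against existing rates. More iterations won't cure that. I'll restart from a stalled point, log the gradient norm, step size and ratio of actual to predicted decrease, then work through these causes.

1. If parameters keep drifting while the objective barely moves, it's a valley. The Jacobian's smallest singular vectors will show which ones are involved. I'll use log parameters, solve scale factors analytically and constrain knockdown efficiency with its measured value.
2. If steps shrink and predicted decreases fail, I should suspect the gradient. I'll compare it with finite differences for the knockdown condition alone, check that pre-equilibration sensitivities are included, and tighten the integrator tolerances a hundredfold.
3. If a parameter sits at a bound, I'll widen the bound where that's physically sensible, or fix the parameter there and refit.
4. If the knockdown fit improves only as the old data fit worsens, the weights or model are at fault. I'll check errors and normalization for each dataset before considering missing feedback.

The gradient check takes minutes, so it goes first. If nothing stands out, I'll try Gauss-Newton from 20 fresh starts plus the old optimum. Should they agree, with chi-square creeping by under 0.01 per hundred iterations, I can loosen the stopping rule and move on.

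If they still crawl and my optimizer solves the trust-region subproblem exactly, I'll try restricting steps to the plane of the gradient and Newton directions, which can be less sensitive to Hessian errors. That doesn't help everywhere, so I'll compare successful fits per gradient evaluation from identical starts.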